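On seeing methyl signals disappear from an NMR spectrum, a chemist naturally assumes that demethylation has worked. Yet hot thiolate can also strip a whole sulfur from a 2,2′-bis(methylthio)biaryl and close a new ring, possibly favoured by aromaticity. The spectrum looks much as expected.

A crystallographer likewise expects to find the ligand that was added. A quinoline N-oxide, however, can end up with its oxygen on carbon instead of nitrogen, probably through irradiation during measurement. In both cases, energetic handling alters a structure before anyone identifies it.

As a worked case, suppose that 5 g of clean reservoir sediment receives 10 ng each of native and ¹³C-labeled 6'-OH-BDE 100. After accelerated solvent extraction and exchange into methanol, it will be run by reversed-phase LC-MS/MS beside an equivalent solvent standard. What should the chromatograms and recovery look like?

With the extraction cell as the hot flask or beam, we should suspect less parent and something new. The particulars cannot be deduced, but are known: both channels show an unidentified OH-pentaBDE eluting slightly early, more prominently in the extract. Parent-only recovery falls by roughly the fraction converted, whose size is not established. The ratio survives only if both forms convert equally and enough parent remains.

Since this product represents analyte originally present, include it. Find both peaks from the label in each injection, and verify their native counterparts by coelution and the confirmation transition. Add the two areas in each channel before calculating ratios or recoveries, and report those recoveries, since they may remain low even then.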